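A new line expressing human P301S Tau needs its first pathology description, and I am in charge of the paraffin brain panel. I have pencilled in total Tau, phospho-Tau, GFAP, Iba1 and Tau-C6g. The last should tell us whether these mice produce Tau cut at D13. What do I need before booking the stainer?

Above all, I need wild-type littermates. Tau-C6g stains wild-type brain sections even though mouse Tau is reported not to have its epitope, so brown transgenic slides would not establish cleavage. I will run both genotypes with a positive control, omit the primary on adjacent sections, and fix any background there first. Wild-type brain must then be blank, and preadsorption must erase the transgenic signal when I use Caspase-6-digested Tau but not uncut Tau. Unless both conditions hold, I will leave the cleavage score out of the panel.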